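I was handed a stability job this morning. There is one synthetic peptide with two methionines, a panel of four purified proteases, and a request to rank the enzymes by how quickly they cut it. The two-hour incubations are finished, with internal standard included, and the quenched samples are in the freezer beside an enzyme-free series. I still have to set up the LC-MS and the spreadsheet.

The obvious move is to follow the parent mass and subtract the enzyme-free loss. But those methionines could oxidize, hiding nearly half my uncut peptide at other masses. One enzyme stock might promote this more than another, so the control cannot rescue my ranking.

I'll look for +16 and +32 Da forms in full scans of each enzyme's starting and final samples, then record their ions throughout. My spreadsheet will calculate R = (unmodified area + all oxidized areas)/internal standard area. I'll rank on 100 × R(t)/R(0), checking that fragments accompany any decline.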